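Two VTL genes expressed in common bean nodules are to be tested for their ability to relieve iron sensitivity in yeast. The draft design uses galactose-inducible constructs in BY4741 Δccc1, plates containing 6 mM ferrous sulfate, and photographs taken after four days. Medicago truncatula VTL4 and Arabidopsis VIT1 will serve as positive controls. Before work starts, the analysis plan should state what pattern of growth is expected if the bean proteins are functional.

A quick reading of the draft experiment could label functional bean proteins inactive. Medicago VTL4 and VTL8 show no rescue in BY4741 Δccc1, while both give partial rescue in the W303 derivative DY150. The VTL4 control is therefore expected to resemble empty vector under the draft design. The bean proteins might do the same even if they work, and growth of the VIT1 control would lend that negative false authority.

The host will accordingly be changed to DY150 Δccc1. Both bean genes, VTL4 and VIT1 will be expressed from pYES2, and the mutant and its parent will each receive empty vector. Cultures will be adjusted to equal density, diluted in fivefold steps and spotted on synthetic galactose medium lacking uracil, with either no added iron or 5 mM FeSO4.

Every row should grow without added iron, and any that does not will be investigated as an ordinary technical fault. On iron, wild type should grow well, the empty-vector mutant should grow poorly, and VIT1 should rescue. VTL4 should fall between the mutant and wild type. A bean protein that acts like VTL4 will also be intermediate, so the endpoint is reproducibly better growth than the empty-vector mutant. If VTL4 meets that endpoint and a bean construct does not, its expression and localisation will be checked.

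Should BY4741 plates be run while the new strain is awaited, a properly controlled rescue will stand. A negative will trigger a parallel test of all constructs in both backgrounds, at FeSO4 concentrations from zero to beyond 5 mM. Rescue confined to DY150 will be taken to point to the background. BY4741 will remain usable for a candidate that reproducibly rescues it at a dose inhibiting the empty-vector mutant more than wild type.

Each bean gene will be tested in DY150 before any failure to complement is reported.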